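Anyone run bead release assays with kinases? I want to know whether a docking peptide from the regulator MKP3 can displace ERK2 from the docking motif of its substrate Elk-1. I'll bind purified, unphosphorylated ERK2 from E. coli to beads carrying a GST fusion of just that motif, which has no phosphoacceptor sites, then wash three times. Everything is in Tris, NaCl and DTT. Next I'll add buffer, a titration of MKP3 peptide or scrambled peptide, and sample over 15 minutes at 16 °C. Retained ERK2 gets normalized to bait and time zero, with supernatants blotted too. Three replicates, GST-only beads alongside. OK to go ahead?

The Elk-1 docking motif and the MKP3 peptide are both expected to engage ERK2's docking groove, assuming this is Elk-1's D-motif, so competition is plausible. If I saw ERK2 leave the beads faster with increasing peptide, what else could be responsible? Docking interactions are weak enough that fresh buffer alone will release some kinase, but the buffer time course measures that. A highly charged peptide could loosen binding nonspecifically, but the scramble has the same composition and charge. Lost beads or bait would lower the signal too, which normalization to bait covers, and the supernatant blots distinguish release from degradation.

With a kinase, I also wonder about phosphorylation changing the affinity during the incubation. Here there is no ATP or magnesium, the ERK2 is unactivated, and the bait has no acceptor site. Dephosphorylation is equally unavailable, since a docking peptide has no catalytic domain and there is no activating phosphate to remove.

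The peptide could either push ERK2 off or occupy it after spontaneous dissociation and prevent rebinding. Beads will not readily separate those mechanisms, but both count as competitive displacement, which is the question being asked.

If instead MKP3 peptide looked just like the scramble, I would wonder whether any specifically bound ERK2 had survived three washes. The time zero sample against GST-only beads answers that within the experiment, and also exposes kinase that is merely sticking to GST or resin. Very fast spontaneous release could hide an effect, but it would be visible in the buffer arm. Very fast peptide-driven release would cost me a rate while still showing as a drop from time zero. Too little competitor is addressed by the titration, with a negative result applying to the concentrations and times tested. Fifteen minutes at 16 °C with DTT gives me little reason to fear that the protein will deteriorate.

Each misleading outcome I can reasonably foresee is either excluded by the components or revealed by a sample already in the plan. Go ahead as designed.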